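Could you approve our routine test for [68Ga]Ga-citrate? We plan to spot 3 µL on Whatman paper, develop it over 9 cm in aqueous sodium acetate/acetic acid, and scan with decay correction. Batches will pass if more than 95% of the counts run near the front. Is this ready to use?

Your test identifies the product solely by where it travels, so anything arriving alongside gets counted too. In plasma, a fatty-acid-linked oligonucleotide can stay in the "albumin" size fraction even without albumin, possibly carried by another protein of similar size.

Your possible companion is free gallium. On paper in aqueous acetate, it can split between Rf 0.2 and 0.95. The faster portion hides under the product, so a failing batch could pass.

Use iTLC-SG with about 0.1 M each of sodium acetate and acetic acid, expecting free gallium near 0.1 and product near 0.9. Laboratories' results are mixed, so first check that generator eluate alone leaves the product region empty. Then develop a second iTLC-SG strip of each batch in acid-citrate-dextrose, and count activity at the origin as colloid.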